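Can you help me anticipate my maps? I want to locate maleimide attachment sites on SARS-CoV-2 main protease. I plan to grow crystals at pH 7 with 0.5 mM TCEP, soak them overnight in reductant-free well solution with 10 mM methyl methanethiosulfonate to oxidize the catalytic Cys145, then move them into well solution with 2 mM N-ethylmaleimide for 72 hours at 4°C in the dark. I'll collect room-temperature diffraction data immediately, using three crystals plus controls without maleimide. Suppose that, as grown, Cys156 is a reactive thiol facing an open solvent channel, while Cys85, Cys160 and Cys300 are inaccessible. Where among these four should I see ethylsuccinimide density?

I start with what N-ethylmaleimide needs, which is an accessible, free thiol. As grown, Cys156 is the only one of these four that qualifies. But the maleimide meets the crystal after an overnight soak in methyl methanethiosulfonate, so I need to know what state that leaves it in.

Methyl methanethiosulfonate is a small, general thiol-blocking reagent that converts cysteine to the mixed disulfide Cys–S–S–CH3. It has no strong selectivity for Cys145. The same solvent channel and reactivity that would let Cys156 take up maleimide will let it react during the first soak. At 10 mM overnight, I expect essentially complete capping, and a capped sulfur cannot add to the maleimide.

Could the cap fail to form, or come off again? Carried-over TCEP is at most 0.5 mM against a twentyfold excess of reagent, so it will be consumed. Neither soak supplies fresh reductant, and the disulfide should largely persist for 72 hours at pH 7 and 4°C. The long maleimide incubation therefore won't recover the site. I also wonder whether modifying Cys145 could expose the other cysteines, but that would require a substantial rearrangement within the lattice, and any exposed during the first soak would probably be capped as well.

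So I expect no convincing ethylsuccinimide density at any of the four. Cys85, Cys160 and Cys300 should remain unmodified, while Cys156 should show a short methylthio extension, with a second sulfur about 2 Å from its own, provided it is ordered. That feature should also appear in the controls without maleimide, and the missing ring would not mean that Cys156 is intrinsically unreactive. To map its maleimide attachment, I would wash out the TCEP and omit the methyl methanethiosulfonate, protecting Cys145 with a noncovalent active-site ligand or using a C145A variant if needed.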